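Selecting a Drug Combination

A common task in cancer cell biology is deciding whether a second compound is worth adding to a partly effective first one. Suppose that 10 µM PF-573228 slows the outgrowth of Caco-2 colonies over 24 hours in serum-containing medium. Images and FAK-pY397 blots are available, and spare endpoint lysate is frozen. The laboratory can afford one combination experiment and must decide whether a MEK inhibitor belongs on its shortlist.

Most people first consult the pathway map and reject the MEK inhibitor as redundant, reasoning that FAK inhibition has already turned ERK down. That premise requires measurement. In Caco-2 cells, PF-573228 can reduce FAK phosphorylation and motility while driving phospho-ERK above baseline within an hour, reaching around twofold after a day. The supposedly silenced kinase may be more phosphorylated than before. The response varies among laboratories and cell systems, with decreases and flat responses elsewhere, so it must be checked in the cultures at hand.

1. Establish the direction first. Probe the frozen lysate, then prepare fresh one-hour and 24-hour samples for vehicle, the FAK inhibitor and the candidate MEK inhibitor. Keep serum, density, matrix and exposure the same as in the outgrowth assay.
2. Measure phosphorylated and total forms of both kinases throughout. Blocking MEK can itself raise FAK phosphorylation.
3. Divide each treated phospho/total ratio by its time-matched vehicle ratio. Base replication on pilot scatter and apply two-sided tests.
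4. Verify FAK inhibition with pY397, whatever ERK does.
5. Examine any ERK increase across doses and with FAK knockdown or a chemically unrelated inhibitor. An increase confined to one compound at high concentration may call for changing that compound. Relief of feedback is plausible but unproven.
6. Determine how long the partner works. PD98059 can halve phospho-ERK early yet leave it above control the next day. Where the sign reverses, sample intermediate times and compare outgrowth over those intervals.

The shortlist follows from these measurements. If ERK phosphorylation persists or rises despite FAK inhibition, a MEK inhibitor cannot be dismissed as redundant. If it is strongly suppressed at both times, the argument for adding one is weaker. Elevated ERK does not guarantee a useful combination, which must still be compared with each drug alone, with early and late blots alongside.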